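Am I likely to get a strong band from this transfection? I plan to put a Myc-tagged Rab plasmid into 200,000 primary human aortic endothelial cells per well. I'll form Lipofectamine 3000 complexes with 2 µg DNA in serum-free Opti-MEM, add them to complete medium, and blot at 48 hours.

Serum is the usual suspect, but you are forming the complexes without it, and complete medium is fine afterwards.

Look instead at what you make the cells endure, because preparation can provoke a reaction that shuts down the function being measured. Cutting corners into a piece of chick retina can set off a wave that suppresses its light responses, probably through minor injury. Your equivalent is incoming DNA, which probably triggers an interferon response against the transgene. Expect a faint band, even from a sound plasmid.

To relieve this apparent limit from DNA sensing, inhibit TBK1 and IKKε with 5 µM MRT67307, which gives about four- to fivefold more protein. Use just 500 ng DNA per well (2.5 µg per million cells). Add the inhibitor immediately before the complexes, replenish it after a 4-hour rinse, wash it away at 24 hours, and blot the following day.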